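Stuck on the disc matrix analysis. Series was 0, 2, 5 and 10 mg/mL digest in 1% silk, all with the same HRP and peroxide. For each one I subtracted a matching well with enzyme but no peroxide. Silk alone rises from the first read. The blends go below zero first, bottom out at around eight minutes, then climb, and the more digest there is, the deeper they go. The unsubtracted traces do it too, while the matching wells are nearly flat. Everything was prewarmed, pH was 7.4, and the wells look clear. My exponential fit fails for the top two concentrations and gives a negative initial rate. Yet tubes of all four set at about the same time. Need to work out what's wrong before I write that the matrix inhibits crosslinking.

Don't write inhibition yet, since similar setting times argue against it. My best bet is that HRP and peroxide are destroying some fluorescence the digest already has, while dityrosine builds up underneath. Your blank has no peroxide, so it keeps that background and the subtraction goes negative. That would explain why the dip scales with digest, and an exponential rise can't fit it.

One plate should sort it out:

1. Alongside silk and the blends, run each digest concentration without silk, with the same HRP and peroxide. A fall over the same eight minutes supports background loss, especially if extra peroxide deepens it. Include peroxide alone to see whether it needs the enzyme.
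2. Take emission scans before peroxide, at eight minutes and at the plateau. Loss of an existing band supports bleaching, while dityrosine should grow near 410 nm.
3. Follow absorbance at your excitation and emission wavelengths. Oxidation products can absorb light even in clear wells, so a rise tracking the dip suggests an inner filter effect. If so, use a shorter path or less digest.

For the existing data, drop the initial rates, since the dip hides early crosslinking, show the full traces and compare late slopes cautiously. If the controls confirm background loss, zero each digest-only trace at the bottom of its dip and report the drop separately. Zero silk and blends at their starting reads, then compare each blend with silk plus digest from that minimum onward. They may not add up, because silk could lessen the dip or crosslink with the digest, so subtracting digest won't isolate silk crosslinking. If adding the drop back to a blend's plateau changes your conclusion, call that difference unresolved.

Base any inhibition claim on timed tube inversions in triplicate and, ideally, rheometry. Similar setting times still allow different final stiffness.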